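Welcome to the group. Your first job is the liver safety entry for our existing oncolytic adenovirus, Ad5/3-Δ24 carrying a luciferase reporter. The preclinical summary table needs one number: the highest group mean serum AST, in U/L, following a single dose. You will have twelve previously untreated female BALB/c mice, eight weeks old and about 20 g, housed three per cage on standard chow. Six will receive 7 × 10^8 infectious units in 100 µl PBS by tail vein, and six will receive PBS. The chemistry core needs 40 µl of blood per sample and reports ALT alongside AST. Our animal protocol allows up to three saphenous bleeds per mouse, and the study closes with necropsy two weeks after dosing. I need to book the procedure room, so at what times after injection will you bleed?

Since the table wants the highest mean, the bleeds have to land near the peak, and AST clears quickly enough that a brief rise can be missed altogether. My first thought is a conventional schedule of days 1, 3 and 7, so let me check that against what this virus should do in a mouse.

Day 7 would be essential if injury built up through rounds of replication, but human adenovirus replicates poorly in mice. T cells attacking transduced hepatocytes could cause a later rise, although at this moderate dose I would not expect it to be the largest. Poor replication does not remove the need for day 3, however. The Δ24 virus still expresses E1A, and viral gene expression can damage hepatocytes over roughly two to four days.

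Is 24 hours early enough for the first sample? Intravenous adenovirus is taken up by Kupffer cells within minutes, and can kill them and provoke inflammation within hours, without any replication. The chimeric fibre is unlikely to prevent that, because the rest of the capsid is still Ad5. AST is also released by cells other than hepatocytes, so it could rise that same day and be falling by the next morning, though labs have had mixed results on this early rise. I cannot tell whether that rise will be the highest, but missing it seems a greater risk than missing day 7. A 24-hour sample then covers the interval between the immediate injury and the one driven by gene expression.

Staggering the mice would buy more time points, but would leave only three animals in each mean of a noisy measurement, so I would keep all six together. Three 40 µl samples total 120 µl, about 9% of a typical 1.4 ml blood volume, which is workable. Restraint and haemolysis can raise AST too, but the identically bled PBS group and the accompanying ALT will help us recognise that. Necropsy provides a day 14 sample without using a saphenous bleed.

Please book the room for 6, 24 and 72 hours after a morning injection, for all twelve mice. I am moderately confident that this will sample close to the peak, though less sure which bleed will give it.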